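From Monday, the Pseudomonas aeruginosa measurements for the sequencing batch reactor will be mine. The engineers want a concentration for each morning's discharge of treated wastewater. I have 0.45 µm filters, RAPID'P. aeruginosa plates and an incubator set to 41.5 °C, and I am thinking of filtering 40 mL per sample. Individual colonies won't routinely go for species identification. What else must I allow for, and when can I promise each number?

I need spare plates and a second day. Around a third of the coloured colonies from effluent on this agar are other organisms, so the first reading won't do. Restreaking eliminates about a quarter of the candidates, hardly any of them genuine, leaving roughly a tenth false.

I'll pick blue, green and anything brownish, as most real ones in effluent have a brown cast. They'll go straight onto the same agar, eight per plate at most, for another 21 ± 3 hours at 41.5 °C. I'll count only those that regrow and promise Monday's figure for Wednesday.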